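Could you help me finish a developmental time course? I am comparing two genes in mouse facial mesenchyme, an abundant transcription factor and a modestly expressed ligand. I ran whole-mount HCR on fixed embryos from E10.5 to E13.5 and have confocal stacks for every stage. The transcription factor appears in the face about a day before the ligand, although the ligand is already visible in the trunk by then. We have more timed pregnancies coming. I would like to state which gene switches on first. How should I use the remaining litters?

Writing this up now could turn a difference in detectability into a biological sequence. Fixed whole mounts can miss faint, early expression in facial mesenchyme, so the weaker gene tends to be dated late. Your trunk signal shows that the probes work, but it cannot certify a blank face. Neither can a face that stays blank with more probe.

Spend the litters on HCR of fresh-frozen sections, and date both genes that way.

1. Dissect quickly in cold, RNase-free PBS and stage each embryo by morphology. Include the stages that looked negative.
2. Embed each head unfixed in OCT, freeze it immediately on dry ice, and store it at −80°C.
3. Collect serial 12–20 µm sections on charged slides through the entire region.
4. Fix the slides in cold 4% paraformaldehyde for about 15 minutes.
5. Give them five minutes each in 50%, 70%, 100%, and fresh 100% ethanol, then rinse in PBS. Leave out protease at first.
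6. Prehybridize for 10–30 minutes at 37°C and add both probe sets at 4–16 nM. Complete hybridization, washing, and amplification as usual.
7. Image by confocal with constant settings, with the ligand in a low-autofluorescence channel.

These settings are starting points. Choose the probe concentration by signal over background in the youngest positive facial tissue.

Accept signal only if it exceeds no-probe controls in adjacent sections and several embryos. Move to younger stages until the region is negative on sections, and report the earliest detection with the preparation used. If your youngest stage is positive, write "at or before" that stage. If the genes appear together, their order is unresolved.

The evidence for this problem is narrow and qualitative, so your lag may yet be real. Comparing the sections with your stage-matched whole mounts will show whether it holds.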